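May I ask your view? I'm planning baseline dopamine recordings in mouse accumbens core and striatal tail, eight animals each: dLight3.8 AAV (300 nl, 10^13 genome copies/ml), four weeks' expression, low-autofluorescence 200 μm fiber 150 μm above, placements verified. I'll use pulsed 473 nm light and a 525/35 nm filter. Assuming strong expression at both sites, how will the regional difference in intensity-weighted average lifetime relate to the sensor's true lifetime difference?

I start from what reaches the detector: sensor photons mixed with autofluorescence from tissue and fiber. The intensity-weighted average is the mean of their lifetimes, weighted by each one's share of the photons. If the background has the same share and lifetime at both sites, the measured difference is the true difference multiplied by the sensor's share.

Could that compression be substantial? The 525/35 nm filter passes flavin emission, and dLight is dimmer without dopamine, so baseline is when background matters most. But halving the difference would require background to supply half the light. With strong expression just beneath a low-autofluorescence fiber, my rough expectation is a few percent, which would shrink the difference by only a few percent.

I also wonder about unequal brightness, since the dimmer site will be pulled further toward the background lifetime. As a rough illustration, background shares of 2% and 4%, with a lifetime 1 ns away from the sensor's, would shift the comparison by about 20 ps in either direction. That matters if the true difference is only a few tens of picoseconds, but hardly at all if it is 100 ps or more. A large artifact would need one site to express poorly, contrary to your premise. Beyond this dilution, sensor abundance and collection efficiency cancel out of the average.

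So I expect the measured regional difference to track the sensor's true lifetime difference closely, with the same sign and nearly the same size, probably slightly compressed. Photon counts from an uninjected, implanted mouse at the same power would confirm the background share and allow a correction if the difference proves tiny. I would report the result as a lifetime difference, since brighter bound molecules carry extra weight and converting it to occupancy or dopamine concentration requires calibration.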